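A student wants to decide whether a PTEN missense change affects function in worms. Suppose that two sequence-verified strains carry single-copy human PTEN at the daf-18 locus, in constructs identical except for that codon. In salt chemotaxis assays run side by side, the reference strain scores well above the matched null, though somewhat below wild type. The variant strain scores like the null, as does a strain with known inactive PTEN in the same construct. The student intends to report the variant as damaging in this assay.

**Question 1. When can a knock-in's failure to rescue give the wrong impression of a human protein?**

It can mislead when the construct has not been shown to support rescue by the reference sequence. PTEN between the daf-18 promoter and native 3′ UTR can resemble a deletion despite correct insertion and full-length mRNA. The same cDNA restores behavior at least partway with an upstream GFP::T2A, the unc-54 3′ UTR and a retained selection cassette. In a construct where the reference fails, a harmless variant would be expected to fail too.

**Question 2. Which observation settles whether that concern applies here?**

The reference rescues in an otherwise identical construct, so the layout works. Partial rescue is enough, provided that it is clearly separated from the null. The inactive control adds that the rescue depends on the protein's activity. Because the variant and reference constructs differ at only one codon, the loss of rescue can be attributed to that change, and no redesign is needed.

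**Question 3. How should the student complete the analysis, and what should the report say?**

First, count the animals in the salt zone, A, and the control zone, B, on each plate. Second, calculate (A−B)/(A+B) for that plate. Third, summarize each strain using plates as the replicates, keeping comparisons among strains tested on the same day. Fourth, estimate the difference between the variant and the humanized reference, with its confidence interval. The reference is the proper comparator because a comparison with wild type would also include the effect of replacing the worm gene. Finally, show wild type, null and the inactive control alongside them.

The student should report, as intended, that the variant damages PTEN function in the worm salt chemotaxis assay.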